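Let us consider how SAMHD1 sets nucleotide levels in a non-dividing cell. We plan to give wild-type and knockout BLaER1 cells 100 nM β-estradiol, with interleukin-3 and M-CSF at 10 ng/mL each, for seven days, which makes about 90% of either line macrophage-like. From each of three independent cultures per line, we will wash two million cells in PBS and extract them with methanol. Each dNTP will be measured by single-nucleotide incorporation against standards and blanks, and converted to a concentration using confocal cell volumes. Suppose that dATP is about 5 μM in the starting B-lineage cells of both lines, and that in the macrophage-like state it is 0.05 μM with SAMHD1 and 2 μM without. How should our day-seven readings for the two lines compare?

The figure we need to watch is the roughly 10% of cells that have not converted. A tenth sounds minor, but a starting B-lineage cell has a hundred times the dATP concentration of a wild-type macrophage-like cell, and methanol extraction pools them all.

If the unconverted cells keep their 5 μM and have similar volumes, the wild-type reading will be 0.9 × 0.05 + 0.1 × 5, or about 0.55 μM. The knockout will read 0.9 × 2 + 0.1 × 5, or 2.3 μM. We should therefore see a difference of roughly fourfold, although the true difference between macrophage-like cells is fortyfold. Equal conversion in the two lines does not protect us, because the same added amount supplies over 90% of the wild-type signal and only about a fifth of the knockout signal.

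The exact ratio will move if the residual cells are smaller or have slowed their cycling. Yet even if they contributed only a fifth as much dATP, we would measure about thirteenfold. Standards, blanks and replicate cultures cannot correct this, since the nucleotide really is in the extract.

We will still find the knockout higher, but will badly underestimate how far SAMHD1 lowers dATP. To recover that, we should sort CD11b-positive, CD19-negative cells before extraction and check their purity, remembering that even 1% of cells at 5 μM would double the wild-type reading.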